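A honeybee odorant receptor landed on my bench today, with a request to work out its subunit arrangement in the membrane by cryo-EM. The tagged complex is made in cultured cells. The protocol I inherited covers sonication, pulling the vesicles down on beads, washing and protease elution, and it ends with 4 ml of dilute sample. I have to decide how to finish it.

I'm tempted just to concentrate and freeze, but that would also concentrate leftover proteins and fragments, which probably wash out contrast. I'll reduce the eluate to 0.5 ml, run it cold over Superose 6 Increase 10/300 in elution buffer, then concentrate the void peak to about 30 µl and freeze immediately. The vesicles needn't separate from each other, only from smaller material, for contrast and distribution to improve. Since the evidence is slim, I'll also image some starting eluate, keeping vesicle concentration and ice thickness alike.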